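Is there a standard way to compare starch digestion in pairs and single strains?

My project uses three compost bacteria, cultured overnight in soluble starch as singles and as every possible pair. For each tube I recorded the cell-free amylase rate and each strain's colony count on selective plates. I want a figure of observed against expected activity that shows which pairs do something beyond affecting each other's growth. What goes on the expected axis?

Plot V₁(n₁) + V₂(n₂), where each V is a strain's measured activity-versus-density curve and each n is its count in the pair. Obtain those curves by growing every strain alone to densities covering its single and paired counts, at fixed starch and incubation time.

Avoid the shortcut of activity per cell times abundance. Amylase can reach a ceiling, so gaining or losing cells may hardly change output. The shortcut then makes winners appear suppressed and losers appear stimulated.

Also plot the two single-strain rates added together. When both strains stay at their ceilings, that benchmark is all you need.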